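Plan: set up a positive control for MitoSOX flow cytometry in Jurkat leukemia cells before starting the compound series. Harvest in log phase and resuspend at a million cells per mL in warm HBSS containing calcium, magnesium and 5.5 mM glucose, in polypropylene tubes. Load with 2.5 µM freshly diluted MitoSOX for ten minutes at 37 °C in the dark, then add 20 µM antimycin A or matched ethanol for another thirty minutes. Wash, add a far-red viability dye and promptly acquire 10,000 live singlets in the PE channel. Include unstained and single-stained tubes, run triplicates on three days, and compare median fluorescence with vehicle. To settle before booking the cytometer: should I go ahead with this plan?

Over these forty minutes, the cells need to keep respiring, take up the probe and survive inhibition of complex III. Warm HBSS with glucose and divalent cations should support that. Once antimycin blocks respiration, Jurkat cells can maintain ATP through glycolysis, and such a short period without serum is unlikely to cause much death. The viability dye will exclude leaky cells, whose nuclear DNA could otherwise give a misleadingly bright signal.

The more serious question is whether the probe reaches the mitochondria. MitoSOX accumulates according to membrane potential, which antimycin can lower. Here, however, it enters polarized mitochondria for ten minutes before the inhibitor arrives, so it is already present when superoxide production rises. Excess probe can itself disturb respiration and stain nuclei, but 2.5 µM is a moderate concentration, and the vehicle cells receive the same exposure.

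During the wash and transfer, cooling may slow superoxide production. That should matter little, because the measurement records accumulated oxidized probe, which is largely retained by binding nucleic acids. Antimycin also binds tightly, and prompt acquisition leaves little time for drift. Its own fluorescence is mainly excited by ultraviolet light and should contribute little in the PE channel, while the single-stained tubes cover spillover from the viability dye.

Red fluorescence does include oxidation products that are not specific to superoxide. This limits later mechanistic claims, but does not undermine a control meant to show that the assay responds to a mitochondrial oxidant stimulus.

None of these risks seems large enough to justify a change, and a clear increase over vehicle is very likely. Book the cytometer and go ahead as planned.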